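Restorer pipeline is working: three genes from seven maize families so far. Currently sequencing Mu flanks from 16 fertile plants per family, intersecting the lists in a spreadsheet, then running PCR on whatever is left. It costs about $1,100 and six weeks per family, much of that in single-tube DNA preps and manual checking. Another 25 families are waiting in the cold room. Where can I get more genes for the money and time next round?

First, rescore your four unsolved families, keeping insertions found in at least 13 of 16 plants. If these are CMS-S gametophytic restorers, each cross through pollen selects for new restorer mutations, so a fertile plant can truly lack yours. The rate is uncertain, but even 2% would make a strict intersection lose the gene in about a quarter of families. Adjust the cutoff as you genotype, and count absences throughout one pedigree branch as one event.

Next round, I'd replace the 16 individual libraries with one fertile and one sterile sibling pool per family, and run the families together. That cuts 400 libraries to 50, and the sterile pool removes background insertions.

1. Screen for your three known genes first. PCR with a Mu terminal repeat primer and gene primers on both sides can identify new alleles cheaply, though large genes need several primers.

2. Pool tissue before extraction. Combine equal leaf punches from 15 to 20 confidently scored plants per class, and bank individual punches in 96-well plates. If you have no sterile siblings, use the parents and the other families as background.

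3. Pilot this on two solved families, using existing material if possible. If their insertions come out near the top, barcode the rest for one run. Start at one to two million reads per pool, and subsample the pilot to see how much you need.

4. Script the comparison. Map to one reference version, merge flanks at the 9 bp target duplication, and rank insertions by fertile versus sterile read counts. Allow a few sterile reads, since one misscored plant could otherwise eliminate the answer.

5. Compare across families before ordering primers. Different insertions in the same gene are your strongest evidence, while an identical site usually means shared ancestry. Include the four unsolved families.

6. Test only the top three to five candidates on individuals, using plate-based crude preps, and order independent alleles from UniformMu or BonnMu where available. Retest fertile noncarriers by PCR, then cross them to a carrier. If your restorer is homozygous seed-lethal, about half defective kernels means allelism and counts against the candidate, while normal kernels indicate a different restorer.

If the pilot leaves too many candidates, use three or four smaller fertile pools and favor insertions present in all, keeping near misses.

Start with families that segregate cleanly as one locus. If nothing cosegregates even allowing a few exceptions, the allele may not be Mu-tagged, so set that family aside for whole-genome bulk mapping instead of doing more PCR.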